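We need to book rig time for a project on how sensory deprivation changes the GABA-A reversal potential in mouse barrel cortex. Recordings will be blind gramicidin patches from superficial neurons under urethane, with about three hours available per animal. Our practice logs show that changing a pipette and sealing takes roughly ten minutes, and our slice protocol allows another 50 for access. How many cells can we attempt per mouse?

Attempts equal session length divided by time per attempt. Access develops as gramicidin pores accumulate, and with warm, freshly mixed solution at 80 μg/mL, usable patches perforate within about 10 minutes of sealing. Those still above 100 MΩ series resistance then reportedly never become usable, so replace the pipette at that point.

Each failure therefore costs 10 + 10 = 20 minutes instead of 60, raising your ceiling from three attempts to nine, before subtracting recording time. This cutoff rests on one laboratory's experience, so check it by plotting resistance against time.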